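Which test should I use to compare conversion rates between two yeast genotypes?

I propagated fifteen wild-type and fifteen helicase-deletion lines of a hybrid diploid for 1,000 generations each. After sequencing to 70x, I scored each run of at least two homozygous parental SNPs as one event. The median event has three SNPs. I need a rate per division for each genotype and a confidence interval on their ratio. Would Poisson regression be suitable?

Rebuild your counts from runs of at least ten SNPs, filtered before merging, and only then fit a model. With a median of three, at least half your events lie where diploid genotyping is least trustworthy. Adjacent sites share reads and alignment mistakes, even at 70x. False tracts inflate both rates, and a similar background in both groups pulls their ratio toward one.

Treat ten as provisional, because it has not been established across strains and callers. Sequence all four spores from one tetrad for several lines of each genotype. Score 4:0 tracts as confirmed and 2:2 or 3:1 tracts as contradicted. Tabulate contradicted over tested by SNP count, take the lowest threshold with no contradictions at or above it, and use it for every comparably sequenced line, including mutants with poor spore viability.

Each rate is then accepted tracts divided by 15,000 divisions. Poisson regression gives the ratio and interval, with a negative binomial model if counts are overdispersed. Show how the ratio moves with the threshold, and label these as rates of detectable tracts, since real short conversions are excluded too.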